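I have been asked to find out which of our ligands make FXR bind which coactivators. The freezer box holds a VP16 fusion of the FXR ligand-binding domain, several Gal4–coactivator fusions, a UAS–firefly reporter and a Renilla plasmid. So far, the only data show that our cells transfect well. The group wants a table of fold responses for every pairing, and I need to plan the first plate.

I should add an RXRα expression plasmid, fused to neither Gal4 nor VP16, and pilot every coactivator with and without it. The box looks complete because Gal4 takes care of binding DNA. However, FXR can need its dimer partner for detectable recruitment too. Without it, my table could fill with false negatives, missing weak agonists on SRC1 and even potent ones on PGC-1α.

Each well of the 96-well plate will get 50 ng reporter, 5 ng of each fusion and 1 ng Renilla. I will titrate RXRα around 5 ng, evening out total DNA with empty vector. After 24 hours I will add vehicle, a strong agonist or a weak one, then read a day later.

My fold change is firefly/Renilla with ligand over firefly/Renilla with vehicle, within one mix. I must also look at baselines and run empty VP16 with RXR present.

The support for this comes only from HeLa cells and two coactivator constructs, so my pilot decides. If RXR helps, I will fix it at the lowest dose that works reproducibly.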